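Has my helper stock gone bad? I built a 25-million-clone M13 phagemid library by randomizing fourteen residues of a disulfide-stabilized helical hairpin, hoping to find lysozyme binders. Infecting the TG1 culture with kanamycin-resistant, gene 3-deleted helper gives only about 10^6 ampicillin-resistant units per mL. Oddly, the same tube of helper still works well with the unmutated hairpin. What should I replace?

Your helper works, so look at the host. TG1 makes F pili, which may let released phagemids carry harmful variants into neighboring cells. Nobody has proved that mechanism, but you can test for suppression by superinfecting equal numbers of parent and library cells together. A yield far below half the parent's shows that the library is holding back good producers.

Make the phage in F-negative DH5alpha. It cannot be infected, so transform it with helper DNA and prepare electrocompetent cells from that strain. Extract library plasmids from a helper-free TG1 culture and electroporate them in. With N equally abundant clones and T transformants, you retain a fraction of 1 − exp(−T/N), so aim for 75 million transformants to keep about 95%.

Let the cells recover, then shake them overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Expect 10^10 to 10^11 ampicillin-resistant units per mL when you titer on TG1. After each panning round, infect TG1 with the eluate, isolate plasmids and return them to the helper-carrying DH5alpha.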